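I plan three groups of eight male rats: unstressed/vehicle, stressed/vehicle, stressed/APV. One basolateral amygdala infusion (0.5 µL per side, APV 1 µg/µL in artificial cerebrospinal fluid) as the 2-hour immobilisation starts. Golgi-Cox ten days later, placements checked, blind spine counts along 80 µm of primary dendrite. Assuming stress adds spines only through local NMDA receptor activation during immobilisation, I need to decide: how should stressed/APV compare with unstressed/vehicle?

Stressed/APV rats should have about the same spine density as unstressed/vehicle rats, with both below stressed/vehicle.

If local NMDA receptor activation during immobilisation is the only trigger, blocking it prevents the later spine growth. The drug does not need to persist for ten days. Nor should a brief, reversible block push counts below baseline that long afterwards.

The one thing to weigh is whether a single infusion covers two hours. APV at 1 µg/µL is about 5 mM, roughly a hundred times the concentration that gives a strong block in slices. Spread through the tissue and clearance will eat into that margin, but APV is polar and crosses into blood poorly, so substantial block near the cannula over most or all of the session is a reasonable expectation. The placement checks will identify misses.

I will compare per-rat mean counts, with eight animals per group. The key test is stressed/APV against stressed/vehicle, and the confidence interval for its difference from unstressed/vehicle will show how complete the prevention is.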